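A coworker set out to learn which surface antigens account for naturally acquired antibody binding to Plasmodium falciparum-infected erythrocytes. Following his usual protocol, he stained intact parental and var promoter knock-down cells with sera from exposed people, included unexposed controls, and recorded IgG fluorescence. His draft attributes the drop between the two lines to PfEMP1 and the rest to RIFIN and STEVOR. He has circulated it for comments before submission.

Roughly half of the IgG that binds a var knock-down may be recognizing PfEMP1 that the cells still display. The draft therefore probably puts PfEMP1 some 10–20 percentage points too low.

The main revision is to replace the baseline. A matched SBP1 knockout is preferable. Failing that, he should expose intact knock-down cells to 10 µg/mL TPCK-treated trypsin in PBS for 15 minutes at 37 °C, stop with inhibitor, wash, and stain them beside mock-treated cells. With background removed, let T be the new baseline and P the mock parental reading. PfEMP1 then accounts for (P − T)/P. His original figure can stay as a conservative estimate.

Selectivity depends on concentration. RIFINs are reported to withstand this gentle treatment, although 1 mg/mL cleaves them. Since the correction has had little testing, he should look for a plateau over 0, 5 and 10 µg/mL and blot for intact RIFIN and STEVOR. It will not work for trypsin-resistant PfEMP1.

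Finally, he should label T/P "other antigens", as nothing here identifies particular families.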